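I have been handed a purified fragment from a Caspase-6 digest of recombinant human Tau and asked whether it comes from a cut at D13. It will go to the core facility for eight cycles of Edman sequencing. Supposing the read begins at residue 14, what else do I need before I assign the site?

Most people would simply align the read with the Tau sequence and place the cut just before its first residue. Is there any reason for me to do more?

I do remember trouble with D13 claims. The Tau-C6g antibody stains paraffin brain sections from wild-type mice, even though their Tau is said to lack the epitope. If my evidence were that stain, I would need blank epitope-free tissue and a signal that preadsorption with digested Tau removes.

But this sample is going for Edman sequencing, which releases and identifies residues one at a time from the protein's N terminus. No antibody takes part in the identification, so those controls would have nothing to test.

The ordinary care is enough. I will check that there is one dominant sequence, that it matches a single position in our construct, and that I am numbering from the native initiator methionine without counting any tag. I will submit the sample today, and if it reads from residue 14, I will record cleavage after D13.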